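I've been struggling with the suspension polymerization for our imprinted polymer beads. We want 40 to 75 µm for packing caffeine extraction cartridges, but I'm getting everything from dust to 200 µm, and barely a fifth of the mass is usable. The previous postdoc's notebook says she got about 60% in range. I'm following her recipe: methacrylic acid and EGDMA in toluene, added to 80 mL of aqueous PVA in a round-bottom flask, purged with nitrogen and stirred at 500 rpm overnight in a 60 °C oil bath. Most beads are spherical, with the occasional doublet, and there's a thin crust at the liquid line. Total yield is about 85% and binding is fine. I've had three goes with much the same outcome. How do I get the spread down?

My best bet is uneven mixing. An unbaffled round-bottom flask, especially with a magnetic bar, makes dust near the stirrer while large drops circulate in the quiet zones. The same 500 rpm can give very different beads with a different bar or flask, and another model of magnetic stirrer may shift the mean size too, so check what your predecessor used. I'd use an overhead stirrer in a straight-sided, preferably baffled vessel, with an impeller about half the vessel's width, set a third of the liquid depth above the bottom. Start near 400 rpm and disperse for 15 to 20 minutes before heating.

Next is the PVA, since a different grade or incomplete dissolution lets drops merge. Match hers if you can. Otherwise, use 87 to 89% hydrolysed material at 1 to 2% w/v, dissolved at 85 °C and cooled. Keep the organic phase to about 10 to 15 mL for your 80 mL.

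The third candidate is the purge, because vigorous bubbling through the emulsion can make fines and throw droplets onto the wall. Purge the phases separately, then keep nitrogen over the headspace. Your yield and binding suggest the chemistry is fine.

To tell these apart, examine drops under the microscope before heating, then at 30, 60 and 120 minutes, diluting into PVA solution. A spread that is broad from the outset points to mixing or purging, while one that widens later points to the stabiliser. Short trials without initiator or template let you screen several speeds in an afternoon.

Around 60% in range is good for a stirred suspension, so expect to wet sieve and remove clinging fines by settling and decanting in methanol. If you need a tighter spread, membrane emulsification is the next step. Meanwhile, you can grind and resieve your oversize beads, as irregular particles work well in extraction cartridges.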